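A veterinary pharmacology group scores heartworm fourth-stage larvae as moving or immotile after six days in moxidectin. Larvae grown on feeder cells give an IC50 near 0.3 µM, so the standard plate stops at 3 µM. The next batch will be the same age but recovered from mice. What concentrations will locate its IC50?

Ideally, the immotile fraction at concentration C is f = C/(IC50 + C). Cultured larvae are motile but stunted, which probably sensitises them. If host rearing multiplies the IC50 by k, then f = C/(0.3k + C). For k around 200, 3 µM immobilises only 5%, and the plate looks inactive.

Passing 50% requires C > 0.3k, or about 60 µM. Therefore extend the series to 300–1,000 times the cultured IC50, here 100–300 µM, as solubility permits. Evidence for k is thin, so check that your responses straddle 50%.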